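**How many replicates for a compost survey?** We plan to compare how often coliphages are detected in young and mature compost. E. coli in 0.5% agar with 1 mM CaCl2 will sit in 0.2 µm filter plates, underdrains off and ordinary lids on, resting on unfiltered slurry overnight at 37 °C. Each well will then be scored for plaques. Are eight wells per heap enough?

**Best answer.** Compost bacteria overrunning your host is the usual fear, but the 0.2 µm membrane holds them back.

Before counting wells, notice that each is a small volume, open to warm air and perched above a pool. Touching liquid doesn't guarantee staying full: such wells can shrink, probably through evaporation, downward drainage or both. Your lids leave the agar in that state, and loosely lidded soft agar can yield no phage at all. Both composts could look empty, and extra replicates would only repeat the error.

So seal every well with adhesive PCR film, pressed firmly onto each rim without loading the membranes. Phages get in without evaporation to pull them, and E. coli supports enrichment without vents. Incubate in a lidded tray wrapped with Parafilm. Try this first on a reservoir spiked with a known phage at 10^6 PFU/mL, looking for steady volumes and host wells far above the reservoir's titre. Then choose your replicate number from the fraction of positive wells in a sealed compost pilot.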